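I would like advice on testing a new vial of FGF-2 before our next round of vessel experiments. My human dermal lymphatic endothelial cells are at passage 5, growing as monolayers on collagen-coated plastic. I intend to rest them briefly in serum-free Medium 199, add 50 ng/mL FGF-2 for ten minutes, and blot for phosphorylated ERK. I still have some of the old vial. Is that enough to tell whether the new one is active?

Yes, run it as planned. These cells need extra help when they must build tubes over several days inside serum-free gels. There, growth factors alone yield mostly unstable-looking cords, so forskolin, IBMX, SB239063 and tubacin go in with the first feed. Your cells are a monolayer receiving a ten-minute stimulus, so lumen formation is not involved, and the drugs could distort the signal. Treat parallel wells with vehicle, old FGF-2 or new FGF-2. Lyse them on ice with phosphatase inhibitors, and compare phosphorylated ERK after normalizing to total ERK.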